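An inducible recombinase is meant to alter a mouse's DNA only when a drug is given. In one line it also acts in the untreated thymus, where certain mutations then cause fatal overgrowth. Lowering the dose can't help, because the leak needs no drug.

A sugar-controlled switch is similarly meant to keep a yeast gene silent. Yet a potent enzyme can hinder growth in the off condition, probably through slight expression. Both problems show up against controls lacking the gene.

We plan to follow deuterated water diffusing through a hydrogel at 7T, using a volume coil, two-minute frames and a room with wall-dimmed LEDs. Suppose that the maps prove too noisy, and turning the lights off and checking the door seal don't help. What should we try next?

A source has again been dismissed using its normal control, which can't touch activity that bypasses it.

| Role | Mouse | Yeast | Magnet room |
|---|---|---|---|
| Nominal off | No drug | Repressing sugar | Dimmer off |
| Remainder | Recombination | Probable expression | Probably live drivers |
| True zero | No recombinase | Empty vector | Breaker off |

Ruling out the lighting now could mean sacrificing resolution to removable noise.

Try isolating the lighting at its circuit breaker, even though the lamps are dark. Ask facilities to locate it, perhaps in the technical room, and confirm that switching is safe. At fixed gain and bandwidth, repeatedly compare lit and dimmer-off noise with that reference. If isolation helps, use it throughout acquisition. If it doesn't, investigate other powered equipment.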